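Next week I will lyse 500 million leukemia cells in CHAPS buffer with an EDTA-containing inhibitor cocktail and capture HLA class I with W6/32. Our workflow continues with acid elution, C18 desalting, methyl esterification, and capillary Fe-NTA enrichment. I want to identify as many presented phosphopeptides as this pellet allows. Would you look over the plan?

HLA eluates mix scarce peptides with detergents and polymers, and C18 can retain those ion-suppressing contaminants while losing hydrophilic ligands. Replace it with hydrophilic interaction chromatography (HILIC), which holds peptides as much of that contamination washes through.

Switch to EDTA-free inhibitors and lyse with 100 U/mL Benzonase plus 2 mM MgCl₂, so that DNA does not plug your capillary.

Spike the eluate with phosphopeptide standards and dry it. Redissolve in 10 µL of 200 mM ammonium formate, pH 3, then add 90 µL of acetonitrile. Apply this to a rinsed 10 µL polyhydroxyethyl aspartamide tip equilibrated in 90% acetonitrile/20 mM ammonium formate. Wash with 100 µL of that mixture, and recover the peptides with two 100 µL volumes of 50% acetonitrile/0.2% acetic acid.

Dry them, then dry twice from methanol. Before enrichment, give two treatments with 80 µL of anhydrous 3 M methanolic HCl in a hood, drying after each. Stop each at 15 minutes to limit side products.

The advantage is not well established for phosphopeptides specifically, so try both cleanups on a divided aliquot if you can.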